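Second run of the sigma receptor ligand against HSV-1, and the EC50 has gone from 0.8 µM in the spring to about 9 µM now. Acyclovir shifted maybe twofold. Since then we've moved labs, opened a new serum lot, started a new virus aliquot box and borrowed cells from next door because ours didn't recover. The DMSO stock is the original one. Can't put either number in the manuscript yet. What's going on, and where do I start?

My best bet is the borrowed cells. A host-directed compound can be far more sensitive to cell background than acyclovir, whose twofold shift is within normal assay variation. I'd rank the causes this way:

1. The cells may differ in subline, receptor expression or mycoplasma status. Test for mycoplasma now, order a fresh vial from your original source, and match the spring passage range and confluence.
2. The DMSO stock may have absorbed water, precipitated or degraded during the move. Make a fresh one from powder and check both by LC-MS for purity and concentration.
3. The new serum may bind more compound, as many sigma ligands are lipophilic amines. Compare lots, or 2% against 10% serum, and reserve one lot.
4. The new virus aliquots may be delivering a higher MOI, which could also nudge acyclovir. Retiter on the current cells and adjust.

Start this week by crossing old and fresh compound with both serum conditions at a verified MOI, including acyclovir and uninfected viability wells. If fresh compound restores potency, you have your answer. If nothing does, compare the two cell sources side by side. Also recheck the spring viability data, since toxicity can masquerade as potency.

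If 0.8 µM never returns, report three independent runs with authenticated cells and fresh compound, alongside the CC50, and note any cell dependence.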